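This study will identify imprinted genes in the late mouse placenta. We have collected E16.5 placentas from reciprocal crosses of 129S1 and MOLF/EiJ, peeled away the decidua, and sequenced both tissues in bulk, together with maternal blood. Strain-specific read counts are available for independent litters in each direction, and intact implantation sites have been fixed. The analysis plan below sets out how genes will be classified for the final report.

The standard analysis corrects against bulk decidua and treats the remaining bias as imprinting, but it assumes that carried-over cells resemble average decidua. Peeling leaves behind the maternal cells in closest contact with invasive trophoblast. Their distinctive transcripts are underrepresented in the reference and can remain strongly maternal after the genome-wide ratio is restored. We will therefore accept no new maternal gene on bulk evidence alone, however reproducible it is and however low its decidual or blood expression.

**Scoring.** Bias will be the MOLF allele fraction with MOLF mothers minus that with MOLF fathers. Only autosomes will be scored, since mouse trophoblast normally favors the maternal X.

**Correction.** We will define r as expression in genotype-matched decidua divided by placental expression. Contamination c will be fitted from expected biallelic genes using bias ≈ c × r, and every score will be reduced by c × r.

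**Filtering.** Candidates must show significant, replicated absolute bias of at least 0.4, with r no higher than 3. Novel blood-enriched genes will be removed. Novel maternal genes must also reach 0.7 under the highest estimate of c.

**Benchmarking.** We will compare novel and validated genes for parental direction and proximity to parent-specific methylation. Overwhelmingly maternal calls that rarely lie near such methylation will suggest residual contamination. This is not decisive, because methylation-independent imprints exist.

**Localization.** Candidates will undergo RNA in situ hybridization on the fixed sites. Any signal in maternal cells bordering trophoblast will mark the bulk ratio as uninterpretable, regardless of signal on the fetal side.

**Deciding test.** We will measure allele use in single trophoblast cells from both crosses, confirming fetal genotype through paternal alleles at other loci.

**Reporting.** Novel maternal genes lacking this test will be omitted from imprinting analyses and labeled, "Maternal bias in tissue may reflect interface cells or imprinting, and has not been resolved in trophoblast." Paternal calls will stand on the bulk criteria, because maternal carryover cannot create them.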